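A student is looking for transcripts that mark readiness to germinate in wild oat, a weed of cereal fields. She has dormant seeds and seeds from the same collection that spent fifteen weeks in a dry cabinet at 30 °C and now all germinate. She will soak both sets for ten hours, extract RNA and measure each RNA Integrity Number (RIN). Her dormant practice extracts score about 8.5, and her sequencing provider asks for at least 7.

**1. What would a quick forecast of 8.5 for both sets get wrong?**

It could be about two units too high for the cabinet seeds. Months of warm, dry afterripening can lower RIN while leaving germination complete, and the gap can outlast early soaking. She should pencil in 6.5 and run trial extractions, because evidence for that figure is narrow and comes from another species.

**2. Suppose every afterripened replicate lands near 6.5, while dormant ones extracted alongside stay high. Should she start again?**

No. That pattern points to the treatment, so new extracts would probably match. She should negotiate a limit near 6 beforehand and prepare all libraries by one method that tolerates it. Falling controls, erratic replicates or values far below 6 would justify troubleshooting.

**3. Can she regress RIN out afterwards?**

Doing so risks removing the dormancy signal, since the two change together. She should add seeds incubated for days below germination temperature. If both afterripened groups have low RINs but only one clusters far from the dormant seeds, degradation alone explains the separation poorly.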